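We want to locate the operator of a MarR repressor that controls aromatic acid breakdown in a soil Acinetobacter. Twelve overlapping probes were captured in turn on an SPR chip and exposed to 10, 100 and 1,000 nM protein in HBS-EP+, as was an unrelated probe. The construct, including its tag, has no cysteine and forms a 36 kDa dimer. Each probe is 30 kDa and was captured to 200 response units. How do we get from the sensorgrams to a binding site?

Begin with what produces the signal. SPR responds to mass near the surface, so converting response to occupancy requires knowing the mass of the binding particle. That becomes uncertain when a MarR protein carries even one cysteine per monomer in buffer without reductant. Disulfides may then join dimers, inflating responses on every probe, and fresh 1 mM DTT belongs in the first screen. This construct has no cysteine and cannot form those links. Plain HBS-EP+ is appropriate, and the existing data can be analyzed as usual.

First, subtract the reference channel to remove bulk refractive index changes and background surface binding. Read each response late in the injection, when it is closest to equilibrium.

Second, derive the signal expected at saturation. The number of captured probes is proportional to their response divided by their molecular mass. Placing one dimer on each multiplies this by the dimer mass, and a factor of 0.78 allows for protein giving less signal than the same mass of DNA:

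Rmax = captured DNA response × (dimer mass/probe mass) × 0.78.

Here, Rmax = 200 × (36/30) × 0.78, or about 187 response units.

Third, calculate %Rmax = 100 × response/Rmax for each injection. A response of 94 units would mean about half occupancy. Values well above 100% would call for a look at multiple sites or noncovalent assemblies.

Fourth, compare concentrations. For a single site, occupancy is C/(C + KD), where C is the protein concentration. If KD were 200 nM, the three injections would fill about 5%, 33% and 83% of sites, so little signal at 10 nM does not exclude an operator.

Finally, choose the probes whose responses rise with concentration and clearly exceed the unrelated control. Shorten them from each end until binding is lost, then align the required regions to define the site.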